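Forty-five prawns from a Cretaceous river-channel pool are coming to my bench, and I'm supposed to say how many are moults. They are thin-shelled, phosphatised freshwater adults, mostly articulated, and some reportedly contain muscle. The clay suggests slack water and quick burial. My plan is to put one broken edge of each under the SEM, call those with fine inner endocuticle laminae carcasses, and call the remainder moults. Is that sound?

The change that matters most is to stop letting laminae decide. Moults of thin-shelled prawns can keep them, even the fine inner ones, so my plan could undercount moults and overcount deaths. The rule comes from lobsters. The evidence against it is slim, from a single freshwater species, but those are phosphatised adults like mine and I have to allow for the risk.

I'll sort on muscle instead, which is workable even though I can't quote an accuracy for it. That starts with confirming that muscle routinely survives in this clay. A few reported patches aren't enough to make emptiness meaningful.

Then I'll search all forty-five in visible light and 365 nm ultraviolet. Shell and muscle both shine, so I need emission spectra from spots of about 1 mm², using that lamp and a 410 nm long-pass filter in front of the detector. I'll normalise each to its peak and compare it with known muscle and cuticle from the pool deposit, watching for the extra broad 500–700 nm band that phosphatised muscle can show.

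A lost carapace will count towards moulting only if the body is otherwise articulated and the slack water and quick burial hold up. It can't be decisive, as exposed corpses can lose it and moults can keep it.

Body muscle will mean a carcass. Cuticle alone will mean a probable moult, because the flesh might have rotted or never mineralised. I won't force the doubtful ones.

The SEM job shrinks to a check on three to five muscle-bearing carcasses and as many clear moults, matched in size and bed. I'll image existing breaks at the same body positions and score inner lamination under coded names. If it is consistently missing from the moults only, I'll keep it as support and confirm on more specimens or flat sections. If moults show it, carcasses lack it too, or I can't establish the groups independently, every lamination-only prawn goes down as indeterminate.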